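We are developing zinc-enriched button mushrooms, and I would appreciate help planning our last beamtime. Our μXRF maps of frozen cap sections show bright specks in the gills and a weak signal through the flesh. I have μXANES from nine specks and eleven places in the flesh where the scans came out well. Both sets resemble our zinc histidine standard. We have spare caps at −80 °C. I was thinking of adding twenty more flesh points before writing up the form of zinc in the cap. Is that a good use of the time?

Spend the time on bulk XANES first. Your flesh scans may have come out well because those places contain more zinc than typical flesh. If so, twenty similar points would repeat the bias, while the weak flesh could hold most of the zinc in another form.

First, measure matched caps, either powdered without thawing or intact under a broad beam. Grinding them fresh could let zinc change ligands. Compare this spectrum with the specks, and let it determine what you say about the whole cap.

Second, find your existing points on the map's intensity histogram, taking thickness into account. Relabel them as high, moderate or low loading. Use any spare time on truly faint flesh, with longer counts, a wider beam or many weak scans added together.

Third, take a representative map and divide the background-subtracted counts from all pixels in your sampled intensity range by the total. This gives w. If the histidine-like fraction in that range is f, then f_bulk = w × f + (1 − w) × f_rest. Your present data allow anything from w × f to w × f + 1 − w. For illustration, w = 0.25 and f = 0.8 would allow 20% to 95%.

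Fourth, use identical standards and energy calibration for the bulk and point fits. Compared with malate, histidine gives a lower, broader white line and an edge roughly 1 eV lower. Treat "malate" as possibly including citrate or hydrated zinc. Check by EXAFS, expecting Zn–O/N distances of about 1.96–2.03 Å for tetrahedral zinc and 2.06–2.12 Å for octahedral zinc.

Fifth, see whether any mixture of your point spectra reproduces the bulk. If one does, your original reading is supported. Otherwise, suspect unsampled zinc or a change during preparation. Support for this concern is slim and comes from leaves, so this test is how you learn whether it matters in mushrooms.

Should you get no bulk data, describe only the locations measured, give their relative loading, and say that speciation in the whole cap is unresolved.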